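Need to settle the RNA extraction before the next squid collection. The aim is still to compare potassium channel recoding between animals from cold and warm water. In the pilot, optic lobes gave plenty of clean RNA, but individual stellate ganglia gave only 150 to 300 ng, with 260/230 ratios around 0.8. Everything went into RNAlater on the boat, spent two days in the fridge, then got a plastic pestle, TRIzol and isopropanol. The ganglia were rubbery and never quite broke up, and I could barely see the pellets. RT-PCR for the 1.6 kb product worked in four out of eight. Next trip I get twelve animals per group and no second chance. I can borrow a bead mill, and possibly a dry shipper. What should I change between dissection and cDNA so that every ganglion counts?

Borrow both, and replace the isopropanol precipitation with a low-elution-volume column. Your main loss is probably incomplete disruption, since RNAlater toughens tissue, followed by losing those tiny pellets. The low 260/230 suggests salt or reagent carryover, although it is unreliable in dilute samples.

On the boat, dissect promptly, trim off mantle muscle, blot away seawater and freeze each ganglion in a cryo-rated tube in the fully charged shipper. Keep holding time short and water at the capture temperature, because cephalopod editing can shift within hours. If the shipper falls through, cut the ganglia up, soak them overnight in ten volumes of cold RNAlater, then freeze if possible and blot well before lysis. Preserve both groups identically, and store each animal's second ganglion separately as insurance.

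Add 1 ml TRIzol before the tissue thaws and mill with a 5 mm steel bead, in a mill-safe tube, for two 2-minute rounds at 25 to 30 Hz, cooling between. Repeat until no fragments remain. Add 200 µl chloroform, spin, mix the aqueous phase with an equal volume of ethanol and load a Zymo RNA Clean & Concentrator-5 or similar. Treat with DNase, add an extra wash, spin dry and elute in 12 to 15 µl. If you must precipitate, use 15 µg GlycoBlue and two 75% ethanol washes.

Quantify by Qubit, and don't reject samples on RIN alone, since many molluscs have a 28S rRNA that splits on heating. Reverse transcribe 50 to 100 ng with SuperScript IV at 50 to 55 °C, using oligo(dT) or a gene-specific primer. If the PCR fails, try fivefold diluted cDNA and a short amplicon. Rescue by dilution means inhibitors, while getting only the short product suggests degradation, so fall back on overlapping 400 to 600 bp pieces for all animals.

Rehearse the whole procedure on spare ganglia before sailing, and mix cold and warm animals in each extraction batch.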